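A loop of unpaired DNA can hold a band back on a gel. When PCR copies long and short forms of a transcript together, their strands form looped hybrids that resemble new, larger forms. Generally, a procedure can build convincing newcomers out of a sample's genuine components.

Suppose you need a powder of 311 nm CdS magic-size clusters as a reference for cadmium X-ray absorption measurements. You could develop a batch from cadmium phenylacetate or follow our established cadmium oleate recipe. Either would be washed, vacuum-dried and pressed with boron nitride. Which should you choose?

Both routes put a workup between the species made and the species measured, allowing newcomers to be recorded as originals. Clusters stand in for the transcripts, and quantum dots for the hybrids, although the mechanism here is unknown. Dots would make your reference look too much like bulk CdS.

Oleate-capped clusters can partly convert to dots during purification, so choose phenylacetate. Experience varies among labs, so verify your batch.

1. Use phenylacetic acid from the precursor onward, and stop heating before dots nucleate.
2. Confirm that washing and drying leave the peak in place, about 10 nm wide, without longer-wavelength absorption.
3. Control temperature through drying, storage and measurement, since 50 °C can switch even powder to the 322 nm isomer.
4. Measure promptly, then repeat the absorption spectrum.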